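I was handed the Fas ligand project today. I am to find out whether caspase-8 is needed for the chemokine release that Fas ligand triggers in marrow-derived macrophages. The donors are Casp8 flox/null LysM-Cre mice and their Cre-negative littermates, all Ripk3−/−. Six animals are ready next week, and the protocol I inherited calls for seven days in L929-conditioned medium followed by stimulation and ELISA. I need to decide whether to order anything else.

Growing flox/null marrow in L929 medium is standard, but with Casp8 it may kill progenitors that delete early and enrich escapers. If RIPK3 were present, I would switch to flox/flox LysM-Cre donors and 100 ng/mL recombinant M-CSF, piloting that because labs disagree on how well it works. These mice all lack RIPK3, however, so the necroptosis behind that selection is already disabled. I will follow the inherited protocol, confirm deletion by PCR and immunoblot as always, and report the findings as applying to a Ripk3-deficient background.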